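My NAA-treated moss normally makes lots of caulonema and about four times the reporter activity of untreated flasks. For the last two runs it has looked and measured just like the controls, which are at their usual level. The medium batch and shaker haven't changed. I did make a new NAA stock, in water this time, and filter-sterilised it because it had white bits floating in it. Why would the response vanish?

Your new stock almost certainly contains very little NAA. The free acid dissolves poorly in water, so the white bits were probably the hormone, and you filtered them out. That would explain why morphology and reporter activity both fell to control levels.

Discard it and make another:

1. Weigh 18.6 mg of NAA free acid for 10 ml of 10 mM stock.
2. Dissolve it completely in about 0.2 to 0.5 ml of 1 M NaOH, then slowly add water to volume while stirring. Ethanol or DMSO also works, and the sodium and potassium salts dissolve directly in water.
3. Filter-sterilise only once it is clear. Store aliquots in the dark at −20 °C and check for crystals after thawing.
4. Dose at your usual concentration (100 µl per litre gives 1 µM), adding matching solvent to the controls.

To confirm, split one culture between solvent alone, the new stock and, if any remains, the original working stock. The reporter should respond on its usual schedule, with extra caulonema visible in about a week.

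If only the original stock works, replace the powder. If neither does, restart from a backup of the moss line. Record the last two runs as failed treatments, and warn anyone else who used that tube.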